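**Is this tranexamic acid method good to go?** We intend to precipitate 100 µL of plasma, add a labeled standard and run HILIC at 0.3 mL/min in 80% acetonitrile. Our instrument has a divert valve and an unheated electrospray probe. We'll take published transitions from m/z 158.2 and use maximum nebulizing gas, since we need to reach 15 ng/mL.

**Best answer**

Borrowing those transitions assumes that your conditions generate the same product as someone else's. But energetic conditions act on whatever is susceptible, and unplanned products accumulate at the planned one's expense. Radiochemists meet this when heating amino acid esters with base to attach fluorine-18: some of the material also turns into its mirror image.

For you, the step is ionization and the unplanned product is an acetonitrile adduct. Your transitions ignore it, so measurable samples could be reported as below the limit.

Hold the batch. With unheated electrospray, turning up nebulizing gas and flow can convert almost the whole signal to [M+ACN+H]⁺. You can get more ions overall and no visible 158.2. The evidence comes from one instrument model, so check yours with full scans through the column. If 199.3 remains dominant with strong drying, use its 95.1 fragment to quantify and 123.2 to confirm, and monitor the labeled standard's adduct. That may reach about sixfold lower, but verify accuracy and precision at 15 ng/mL first.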